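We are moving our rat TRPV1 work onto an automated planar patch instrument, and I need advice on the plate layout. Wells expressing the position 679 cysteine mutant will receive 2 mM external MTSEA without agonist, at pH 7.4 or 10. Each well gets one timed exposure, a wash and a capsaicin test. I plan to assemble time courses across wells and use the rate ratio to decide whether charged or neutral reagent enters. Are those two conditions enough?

Add wells at 0.1 mM, starting with pH 7.4. Modification at this cysteine in closed channels follows charged MTSEA, but your pH step at 2 mM only halves the rate despite reducing that form about thirtyfold. Your two conditions alone could lead you to dismiss the right species.

Fit a time constant τ for each condition, using fresh reagent and correcting for rundown with matched buffer wells. At fixed pH, proportionality requires τ to be twenty times longer at 0.1 mM. If the increase is far smaller, try τ = a + b/C, with C as active concentration and a allowed to vary. If the reaction is approaching saturation, as seems likely, a represents the shortest attainable time constant. Include 0.25 mM wells to test the line's prediction.

One route to the species is to run both main doses at pH 10 too. Calculate the charged fraction from the metered pH as 1/(1 + 10^(pH − 8.5)), and see which form's inverse concentration better explains τ. Keep the fit if it predicts the 0.25 mM wells, and otherwise shift the plate to doses where rate scales proportionally.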